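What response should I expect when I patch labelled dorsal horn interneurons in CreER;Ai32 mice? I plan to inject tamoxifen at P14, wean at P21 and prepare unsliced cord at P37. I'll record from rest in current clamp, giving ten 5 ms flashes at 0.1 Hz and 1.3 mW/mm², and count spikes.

Best answer: With anything inducible, ask whether the product has had time to reach a useful level. Trouble requires a short gap between switching on and testing. A week after tamoxifen, Ai32 can give only tiny, subthreshold responses, probably because little opsin has collected.

Your gap is 23 days, which meets the roughly three weeks needed in this preparation. That guide comes from one line, so it won't predict your exact success rate, but light-evoked spikes are a reasonable expectation, with smaller photocurrents than a constitutive driver gives. Your slow rate is also the right starting point, as some populations falter by 2 Hz. Keep the schedule, deliver the ten flashes, and count spikes as planned.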